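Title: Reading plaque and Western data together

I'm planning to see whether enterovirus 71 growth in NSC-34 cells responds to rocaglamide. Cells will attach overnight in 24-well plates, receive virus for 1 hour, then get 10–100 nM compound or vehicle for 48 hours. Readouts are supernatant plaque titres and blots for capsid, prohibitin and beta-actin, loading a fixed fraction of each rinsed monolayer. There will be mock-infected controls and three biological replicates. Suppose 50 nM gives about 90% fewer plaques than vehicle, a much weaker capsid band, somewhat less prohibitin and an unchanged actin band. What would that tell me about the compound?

If this result later proved misleading, the first thing I would suspect is that two days of rocaglamide had left fewer cells to make virus. It inhibits translation and can be toxic, and mock infection alone wouldn't expose that. However, you are loading a fixed fraction of each rinsed monolayer. Detached cells wash away, and their actin goes with them. Equal-protein loading would hide that loss, but your method would show it. Explaining a tenfold fall in titre by cell loss would require losing most of the monolayer, which is hard to reconcile with unchanged actin unless the band is badly saturated.

The step those controls see less well is the condition of the cells that remain. Actin is long-lived, so it can persist while protein synthesis slows. Still, severe shutdown for 48 hours in a dividing line should leave noticeably less material than vehicle. Partial inhibition is plausible, but that bears mainly on how the compound works. Rocaglamide targets eIF4A, which the viral IRES needs, so the modest prohibitin decrease could be incidental.

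Compound carried into the plaque assay is another possibility, but a hundredfold dilution already takes 50 nM to 0.5 nM. Carryover also couldn't weaken the capsid band in the original cells.

I would read this as real antiviral activity in NSC-34 cells: 50 nM reduces infectious yield about tenfold and lowers viral protein accumulation, without substantial cell loss. It doesn't establish that prohibitin mediates the effect. A viability curve in uninfected cells would define the selectivity window, and puromycin incorporation would show how much host translation is affected at the active dose.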